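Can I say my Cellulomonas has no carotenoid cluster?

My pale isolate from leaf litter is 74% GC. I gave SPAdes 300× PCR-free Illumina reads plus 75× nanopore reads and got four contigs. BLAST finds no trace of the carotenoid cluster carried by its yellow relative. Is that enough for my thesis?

At 74% GC, your Illumina graph may lack whole clusters, and SPAdes can inherit those holes however deeply you sequence. Assemble the nanopore reads alone with Canu, polish with Pilon, and align the two assemblies as nucleotides. Then map raw long reads to the yellow relative. Claim absence only if both the new assembly and those reads lack the cluster, ideally with reads bridging its flanks. Until then, say "not detected in the SPAdes assembly". Experience varies between labs, so let this comparison decide for your strain.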